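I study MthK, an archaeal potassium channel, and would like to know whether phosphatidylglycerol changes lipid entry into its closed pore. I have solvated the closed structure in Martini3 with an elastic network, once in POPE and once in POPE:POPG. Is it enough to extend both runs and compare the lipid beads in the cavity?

Hydration can decide both how much lipid enters and whether composition matters, and an elastic network may keep a pore wet that should dry. This evidence comes from BK alone, so count your cavity water. Unless closed MthK is known to stay hydrated, run both membranes wet and dry. For dry runs, remove cavity water and exclude it with a water-only repulsive sphere sized to the cavity. Weakly restrain the backbone in every run. Report the phosphatidylglycerol effect separately for each state, because it may disappear without water.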